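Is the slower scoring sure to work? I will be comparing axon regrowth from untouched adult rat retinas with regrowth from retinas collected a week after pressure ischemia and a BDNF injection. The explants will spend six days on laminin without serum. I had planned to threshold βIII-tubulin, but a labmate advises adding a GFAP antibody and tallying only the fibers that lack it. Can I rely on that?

Yes, for keeping identifiable glia out of your axon score. Your injured explants will produce more glia, dozens of them tubulin-positive where controls have a handful, and thresholding counts them as axons. How much that exaggerates growth is unknown. Counting is used in practice, though the advice doesn't come from a head-to-head test against area.

Stain for tubulin, GFAP and nuclei, and code the slides. Around the entire explant, count tubulin-positive, GFAP-negative fibers that pass 200 µm from the edge. Follow axons along glial processes individually, because masking GFAP would delete them. Make that count your endpoint.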